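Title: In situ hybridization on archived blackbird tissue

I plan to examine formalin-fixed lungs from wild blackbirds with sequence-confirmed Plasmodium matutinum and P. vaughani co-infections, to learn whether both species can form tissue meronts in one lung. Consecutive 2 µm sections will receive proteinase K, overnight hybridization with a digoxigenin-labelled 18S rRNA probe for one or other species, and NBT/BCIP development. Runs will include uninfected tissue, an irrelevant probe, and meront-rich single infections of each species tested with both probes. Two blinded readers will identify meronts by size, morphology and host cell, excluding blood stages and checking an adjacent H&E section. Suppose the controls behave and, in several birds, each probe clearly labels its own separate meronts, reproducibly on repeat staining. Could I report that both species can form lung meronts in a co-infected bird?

The claim depends on each signal identifying the right species and the right parasite stage. Cross-hybridization is the obvious threat, since related Plasmodium species have similar 18S rRNA sequences. Here, however, each probe is tested against meront-rich tissue of the other species, so a negative result is obtained where there is plenty of the relevant target. Labelling of separate meronts within one lung adds support, because a cross-reacting probe should mark both populations. An undetected third species is conceivable, but it would have to escape sequencing and bind one of the probes in several birds.

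Blood stages are another concern, because lung capillaries in a co-infected bird may contain both species even if only one develops in the tissue. The readers explicitly exclude these using size, morphology and host cell, with an adjacent H&E section for confirmation. At 2 µm, a sizeable meront will often extend into the neighbouring section, making that comparison practical. Malarial or formalin pigment and endogenous phosphatase could imitate staining, but they would also appear with the irrelevant probe and would not give a reproducible, probe-specific pattern.

Archiving can degrade RNA, and Plasmodium can express different rRNA variants at different stages. Both effects would chiefly cause missed meronts. They would weaken a claim of absence or relative abundance, but they do not explain clear positives for both species. Likewise, consecutive sections would be a limitation if the aim were to show both parasites within one host cell. Showing them in one lung requires only that each be identified securely in that organ.

On the stated outcome, the risk of a mistaken assignment is low, and no additional step is needed. It can be reported with good confidence that both P. matutinum and P. vaughani can form lung meronts in a co-infected blackbird. That wording matches the evidence, since it claims that this occurs without implying how often it happens or whether the species interact.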